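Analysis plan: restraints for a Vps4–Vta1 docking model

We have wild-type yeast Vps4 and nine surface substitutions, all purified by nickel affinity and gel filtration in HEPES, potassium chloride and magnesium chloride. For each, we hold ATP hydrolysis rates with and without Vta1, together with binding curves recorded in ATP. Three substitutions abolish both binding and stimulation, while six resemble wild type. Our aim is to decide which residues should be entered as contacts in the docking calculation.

Restraints will be assigned only after all ten proteins have been purified both with and without ADP. The existing buffers lacked nucleotide, and AAA-ATPase variants can respond unequally to its absence. A protein capable of binding may therefore look inactive and supply a false contact. Brief exposure to ATP in the assay cannot be trusted to undo this history. The six normal-looking variants are included because one condition can also conceal a defect.

1. We will divide each cell harvest before lysis. One half will receive no added nucleotide, and the other will have 1 mM ADP in every buffer through gel filtration. Magnesium and all other components will match.
2. We will record both yields, using Bradford assays because ADP absorbs ultraviolet light. Good recovery will not exempt a variant.
3. We will calculate free ADP carryover as buffer concentration divided by dilution factor, then equalise final ADP across assays to control for direct inhibition.
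4. We will report basal specific activity, activity with saturating Vta1, and the stimulated-to-basal ratio. A raised basal rate alone can depress that ratio.
5. We will follow association and dissociation with equal ATP in sample and running buffer, since an unstimulated variant may bind without releasing.
6. Using independent preparations, we will compare each variant with wild type from the same condition.

A residue will become a candidate contact only if its binding defect appears in both conditions. Binding in either preparation establishes that the variant can bind, and both results will be reported. Apparent losses will be checked against function in yeast, and mechanistic claims will await measurements of folding, assembly and bound nucleotide.

Support for this precaution is limited to one enzyme at one ADP concentration, and neither preparation is known to represent the cell better. We will therefore pilot both conditions on wild type and one nonbinder before processing the rest.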